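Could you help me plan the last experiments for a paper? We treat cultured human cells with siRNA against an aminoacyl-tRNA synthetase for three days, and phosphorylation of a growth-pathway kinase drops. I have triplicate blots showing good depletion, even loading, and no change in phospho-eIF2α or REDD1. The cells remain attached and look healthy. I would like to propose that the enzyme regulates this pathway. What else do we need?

You need a protein synthesis rate. After days of synthetase depletion, translation can be down by roughly two-thirds while both of those markers look normal. Evidence for this is narrow, so only a measurement will tell you about your cells.

1. On day three, label each knockdown and the non-targeting control with [³⁵S]methionine/cysteine for two hours in complete medium with serum. Give background wells 100 µM cycloheximide 30 minutes beforehand.
2. Count acid-precipitable label, normalize to cell number, and calculate (knockdown − background)/(non-targeting − background).
3. If synthesis is reduced, find cycloheximide doses that bracket the reduction. Apply them for all three days, renewing drug and medium daily, because a brief block does not model prolonged depletion. Repeat with lactimidomycin.
4. Blot your kinase, reporting the phosphorylated form, the total and their ratio.

If the drugs mimic the knockdown, reduced translation could account for your finding. Otherwise, general inhibition is unlikely to be responsible, although you would still need to distinguish a signaling function from selective loss of a regulator.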